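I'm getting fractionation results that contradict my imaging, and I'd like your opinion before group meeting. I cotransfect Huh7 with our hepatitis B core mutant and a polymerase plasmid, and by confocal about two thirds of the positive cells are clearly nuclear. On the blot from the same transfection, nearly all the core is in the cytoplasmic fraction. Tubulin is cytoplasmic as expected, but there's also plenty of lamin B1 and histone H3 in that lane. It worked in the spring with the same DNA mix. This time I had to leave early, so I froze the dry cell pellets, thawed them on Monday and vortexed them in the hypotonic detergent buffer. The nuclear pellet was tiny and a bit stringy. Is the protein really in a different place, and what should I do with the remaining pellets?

The protein almost certainly hasn't moved. Lamin B1 and H3 in the cytoplasmic lane mean the nuclei broke, and the tiny, stringy pellet points to released chromatin. Freezing and thawing dry pellets damages nuclei, and vortexing in detergent probably finished them off. At group meeting, show the imaging and say the fractionation failed its controls.

Use the remaining pellets for total core expression by lysing them directly in SDS sample buffer and sonicating. Gentler handling won't repair them.

Repeat with fresh cells, keeping everything cold. Swell them for 15 minutes in hypotonic buffer with protease inhibitors, add NP-40 to about 0.1%, and pipette gently five times. Check a drop with trypan blue for round, intact blue nuclei, then spin at 500 g for 5 minutes. Save the supernatant, wash the nuclei once and load equal cell equivalents alongside whole lysate. If you need to leave early, freeze the separated fractions.

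If lamin B1 and H3 still leak, reduce the detergent or exposure time, or switch to digitonin. If the markers separate cleanly but core stays cytoplasmic, suspect soluble core escaping during extraction, which a soluble nuclear marker would help reveal. Fix a coverslip from the same transfection too, and measure nuclear and cytoplasmic totals, since a bright nucleus can hold less protein than a large, dim cytoplasm.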